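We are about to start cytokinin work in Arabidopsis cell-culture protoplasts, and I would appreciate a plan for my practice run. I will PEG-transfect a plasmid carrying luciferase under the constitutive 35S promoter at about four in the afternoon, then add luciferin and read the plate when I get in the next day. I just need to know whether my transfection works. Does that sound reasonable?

The light in this assay comes from cells that have taken up the plasmid and made luciferase, which then acts on the luciferin you supply. With a constitutive promoter, they make the enzyme without any hormone treatment, so a signal well above that of untransfected cells shows that delivery and expression worked.

The length of the rest becomes a concern when you measure a cytokinin-responsive reporter such as ARR5p::LUCm3 in these protoplasts. That reporter brightens overnight while losing most of its response over background, so it calls for luciferin at 6 hours and hormone an hour afterwards. Your 35S construct is only confirming transfection, and there is no induction to lose.

Set up duplicate transfections and carry a no-DNA sample through the same PEG treatment and washes. In the morning, put equal numbers of cells in the wells, add D-luciferin, and read them all with the same settings. Count light clearly above the no-DNA wells as success. Go ahead with your four o'clock start and leave the cells overnight.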